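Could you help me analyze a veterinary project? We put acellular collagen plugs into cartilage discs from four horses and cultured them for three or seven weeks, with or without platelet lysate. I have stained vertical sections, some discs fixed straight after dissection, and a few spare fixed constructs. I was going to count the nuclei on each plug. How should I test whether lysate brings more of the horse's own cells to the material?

Cells can end up on a plug without being attracted to it. Over weeks in culture, cartilage tends to lose its thin covering, the lamina splendens, and the loosened matrix seems to let chondrocytes escape. If lysate preserves that surface, your untreated discs could win simply by falling apart. Above all, give every plug count an erosion grade from the same section.

1. Code the slides, including the freshly fixed discs, which show what dissection alone did.

2. Examine the full articular surface. Give 0 if it is smooth, 1 if the lamina splendens is missing, 2 for moderate superficial erosion and 3 if the surface is entirely gone. Strong proteoglycan or collagen II staining does not rule out peeling.

3. Count cells on the plug. Score none as 0, one to four as 1, five to nineteen as 2 and a confluent layer as 3. Keep the raw numbers, and note outgrowth on the cartilage.

4. Tally interior cells separately, since entry depends partly on your collagen's pores.

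5. Reduce each disc to one summary, and graph both measurements by treatment and week. Report the plain comparison, because lysate may itself alter erosion, and another among discs of similar grade and culture age. With little overlap in grades, you cannot distinguish attraction from escape.

6. Read the measurements as a pair. More cells beside a rougher surface point to escape. Fewer beside a smoother one point to protection and leave attraction open. More beside an equally good or better surface favor recruitment, though division may add cells.

7. Inspect your spares for peeling and emerging cells by scanning electron microscopy. Stain for collagen I before claiming repair, as emigrants can turn fibroblast-like.

The link is only an association, reports are mixed, and matching by grade is untested. See whether counts follow erosion in your own horses.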